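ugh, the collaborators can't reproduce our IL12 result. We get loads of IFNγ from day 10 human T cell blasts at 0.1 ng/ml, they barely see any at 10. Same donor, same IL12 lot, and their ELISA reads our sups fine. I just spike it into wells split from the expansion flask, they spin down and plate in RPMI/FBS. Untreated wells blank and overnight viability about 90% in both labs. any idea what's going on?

My bet is IL2 carryover, assuming that's what you expand in. Your cells go into the assay with their expansion medium, while theirs lose it in the spin. IL2 synergises strongly with IL12 for IFNγ, so you're effectively testing both and they're testing IL12 alone, which can be weak even at high doses. IL2 by itself often gives little IFNγ, so blank untreated wells fit, as does good overnight viability. IL15 would do much the same.

The quickest test is in your lab, from one flask. Compare cells split your usual way, cells spun and returned to their own supernatant, cells washed into RPMI/FBS, and washed cells given IL2 at your expansion dose (or 50 to 100 IU/ml). Plate about 200,000 cells in 200 µl with 0, 0.1 and 10 ng/ml IL12, and collect at 18 to 24 hours. If washing kills the response and IL2 restores it, you have your answer. Meanwhile, they can simply add IL2 to their next plate.

If only the old supernatant rescues it, something else in there is helping, such as another cytokine or leftover soluble CD3/CD28 activator. Residual beads can also boost IL12 responses, so check whether both labs remove them. If cells fail even in their own supernatant, look at cell loss during the spin, use 300 g for five minutes, and count afterwards.

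If your washed cells respond fine without IL2, look at their IL12 handling and medium. The same lot can lose activity through repeated thawing or dilution without carrier protein, so send them one of your aliquots and some of your FBS to swap in separately.

For the shared protocol, have both labs wash, count and add back a fixed IL2 dose, with an IL2-only control and the same interval since the last feed. Agree on the dose in IU, since activity per nanogram differs between suppliers. If IL2 is required, describe the result as IL12 plus IL2 when you write it up.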